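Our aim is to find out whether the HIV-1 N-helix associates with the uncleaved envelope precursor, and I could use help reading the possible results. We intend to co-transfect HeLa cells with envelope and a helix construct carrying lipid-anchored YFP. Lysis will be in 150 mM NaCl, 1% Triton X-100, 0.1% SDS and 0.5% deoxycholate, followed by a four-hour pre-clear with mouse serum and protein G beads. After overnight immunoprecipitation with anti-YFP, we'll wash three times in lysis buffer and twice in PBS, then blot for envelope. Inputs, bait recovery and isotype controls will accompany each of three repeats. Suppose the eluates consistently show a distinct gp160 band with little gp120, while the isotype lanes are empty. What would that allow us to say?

A distinct gp160 band identifies the uncleaved precursor by size, and empty isotype lanes argue against its simply sticking to beads or antibody. One remaining possibility is that the lipid-anchored YFP brings it down through a shared membrane fragment. That would require fragments to survive Triton, deoxycholate and SDS through an overnight incubation and three detergent washes. This mixture disrupts membranes much more effectively than cold Triton alone, and gp160 resides largely in readily solubilised endoplasmic reticulum, so such bridging is unlikely to explain a strong band. Anchored YFP lacking the helix would formally assign the interaction to the helix.

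Association could also arise after lysis. However, lysis greatly dilutes two proteins that were concentrated together during synthesis, and the gp41 sequences that an N-helix can pair with are probably most accessible while envelope folds and assembles. Formation inside cells is therefore the likelier explanation. Mixing lysates from separately transfected cells would test this if the site of association becomes part of the claim.

The scarcity of gp120 needs more restraint. The expected binding site lies in gp41, which is covalently continuous with gp120 only in the precursor. After cleavage, gp120 can be shed or washed away in detergent even if the helix remains bound to gp41. Little gp120 in the eluate therefore cannot exclude binding to cleaved envelope, although this does not weaken the positive gp160 result.

The result would support the intended conclusion: the N-helix construct associates with uncleaved gp160 in a detergent-stable complex, consistent with an interaction early in the secretory pathway. It would not establish direct contact or exclusive binding to the precursor. Any suggestion that the helix also impairs cleavage would rest on comparing gp120-to-gp160 ratios in inputs with and without the helix.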